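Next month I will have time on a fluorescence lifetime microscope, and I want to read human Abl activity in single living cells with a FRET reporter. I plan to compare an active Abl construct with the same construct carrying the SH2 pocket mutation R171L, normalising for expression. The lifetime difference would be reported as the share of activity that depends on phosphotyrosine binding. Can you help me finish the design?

The reporter will respond the same way whether Abl loses partner binding or becomes a poorer enzyme. R171L impairs activity, but Abl's SH2 domain also stimulates the kinase through direct contact. In human Fes, the corresponding pocket mutant R483M shifts NMR signals on the isolated domain's activating surface without any ligand. Their functional importance is unsettled, and Abl uses a different interface, so treat this as a reason to check R171L.

Overlay matched, ligand-free ¹H-¹⁵N HSQC spectra of ¹⁵N-labelled wild-type and R171L SH2 domains, and locate each changed residue relative to Abl's active-state interface.

Most importantly, purify your parent construct, R171L and an interface mutant. At equal enzyme concentration and activation-loop phosphorylation, measure initial rates on a short unprimed peptide, with and without a separate non-substrate SH2-binding phosphopeptide.

A shortfall in R171L without ligand argues for a defect beyond binding, making another pocket substitution your first option. Take to the microscope a non-binder whose ligand-free rate matches its parent's.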